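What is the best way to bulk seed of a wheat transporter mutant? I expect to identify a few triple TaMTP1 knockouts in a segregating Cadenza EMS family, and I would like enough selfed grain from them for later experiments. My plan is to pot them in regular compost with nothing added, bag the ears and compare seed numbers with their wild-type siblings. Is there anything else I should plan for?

Change the medium, or you will harvest nothing from the triples. Regular compost holds enough zinc (about 40 mg/kg) to sterilize Cadenza plants with no working MTP1. Zinc builds up to around three times normal in the anthers and carpels, leaving starchless pollen that cannot germinate and poorly formed stigmas. Hand pollination from a wild type won't rescue them. Nor will sandy soil at 20 mg/kg, where they grow to full height and still produce no selfed seed.

This will give you wild-type levels of seed set:

1. Identify your triples by genotyping as early as you can.
2. Wash all the compost from their roots.
3. Replant them in one volume of sand to one volume of perlite, and do the same with some wild-type siblings for your comparison.
4. Mix a nutrient solution with just 0.005 µM ZnSO₄. The major salts are 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄ and 0.5 mM KH₂PO₄. Add 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, and buffer with 2.5 mM MES at pH 5.8.
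5. Give this three times per week until the plants mature, bagging the ears as you intended.

The plants might tolerate somewhat more zinc than this, but the regime also alters the substrate and the other nutrients. I wouldn't count on getting the same rescue by dropping zinc from your own mix.

Hang on to siblings with at least one functional allele, since they are fertile in compost and make easy backups. They are a slow source of triples, though. Selfing a plant with exactly one working allele gives roughly one triple in thirty, instead of the quarter you would expect. Leave those backups in compost, and put every triple you want grain from into sand and perlite.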